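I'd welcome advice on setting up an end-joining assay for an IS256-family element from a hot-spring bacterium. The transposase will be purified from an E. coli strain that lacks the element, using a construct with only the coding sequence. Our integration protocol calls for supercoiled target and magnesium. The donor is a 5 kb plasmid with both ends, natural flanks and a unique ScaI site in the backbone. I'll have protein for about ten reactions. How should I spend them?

People often fear that junction DNA will come along with the protein, but your expression strain has no transposon ends from which to make it.

The thing to resist is letting a protocol for one step decide the substrate for another. A multistep enzyme handles DNA differently as it goes, and the shape it prefers late in the pathway may be one it can barely use at the start.

Following your integration protocol would lead you to use supercoiled donor. The related ISCth4 enzyme integrates much faster into supercoiled DNA, but its Figure-eight junctions are detectable only with linearized donor. Supercoiling might make the ends harder to bend into position, although nobody has established that. With evidence from a single enzyme, this is just a suspicion for yours. Still, you could spend every reaction adjusting heat and metals around an unusable substrate.

Test topology first. Digest the donor with ScaI, confirm complete cutting and clean it up before adding submicromolar transposase. Spend three reactions on a time course with this DNA, and three on matching times with equal supercoiled donor, cut only after stopping. Use one more for a linear donor with a single end, and add a no-protein tube. Amplify with outward-facing primers and sequence cloned products. Keep the remaining protein for whichever form gives true junctions.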